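A hasty reader of averaged spike timing would call some strongly driven neurons unresponsive. Under alternating current stimulation of the cerebellum, cells downstream often fire at two opposite points in each cycle, and these cancel in the average. Generally, a summary can lose what each component plainly shows.

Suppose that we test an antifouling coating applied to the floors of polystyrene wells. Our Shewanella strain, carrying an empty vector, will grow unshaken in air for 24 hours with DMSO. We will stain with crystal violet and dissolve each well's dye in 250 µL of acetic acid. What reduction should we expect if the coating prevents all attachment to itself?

One number again covers two populations, so a change in either is softened by the other. The floor film and the ring at the liquid surface replace the two firing peaks, although here the second dilutes the first without opposing it. If the ring is unchanged, the reading can fall only by the floor's share. Were that a fifth, a perfect coating would score 20% and might be rejected.

Biofilm fuelled by DMSO can lie mostly on the floor, but an empty plasmid can enlarge the ring enough to disguise even twofold effects. Find out whether yours does by including the plasmid-free parent in coated and uncoated wells. Photograph the dried wells from below and from the side before adding acid. Judge the coating by the floor's staining, and record the ring separately.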